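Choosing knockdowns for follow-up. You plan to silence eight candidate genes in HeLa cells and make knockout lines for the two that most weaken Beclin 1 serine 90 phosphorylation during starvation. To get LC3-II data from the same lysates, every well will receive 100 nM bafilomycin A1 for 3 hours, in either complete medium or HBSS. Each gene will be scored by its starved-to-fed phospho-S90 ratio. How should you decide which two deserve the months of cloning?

Add wells without bafilomycin before you rank anything. In fed HeLa cells, this dose and exposure induce S90 phosphorylation, so the denominator of the planned score contains a drug response. That can shrink the apparent effect of starvation. A knockdown that changed only the drug response could also move in the ranking and send you after the wrong gene.

1. For each knockdown and the non-targeting control, prepare four wells: fed with vehicle, fed with bafilomycin, HBSS with vehicle and HBSS with bafilomycin.
2. Treat them for the same 3 hours, harvest together and lyse with phosphatase inhibitors. Confirm that each target is depleted.
3. Blot for phospho-S90, total Beclin 1, LC3 and a loading control, with the non-targeting samples on every gel.
4. Divide phospho-S90 by total Beclin 1 in each lane.
5. Calculate the starvation response as the ratio in HBSS with vehicle minus the ratio in fed cells with vehicle. A difference is safer than a fold change here, because the fed HeLa band is minimal and dividing by it magnifies noise.
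6. Divide each knockdown's response by the non-targeting response from the same gel. Repeat with independent transfections and rank the averages.
7. Calculate flux separately for each medium, as normalized LC3-II with bafilomycin minus normalized LC3-II with vehicle.

Do not try to save wells by assuming that a knockdown affects both stimuli equally. MK2 and MK3 drive most of the starvation response at S90, but the kinase behind the drug response is unidentified. Adding N-acetylcysteine throughout is no shortcut either. It blocks the drug-induced band in HeLa cells, but whether it spares starvation signaling and flux is unsettled.

Make knockout lines for the two genes whose depletion most consistently reduces the response in the vehicle wells.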